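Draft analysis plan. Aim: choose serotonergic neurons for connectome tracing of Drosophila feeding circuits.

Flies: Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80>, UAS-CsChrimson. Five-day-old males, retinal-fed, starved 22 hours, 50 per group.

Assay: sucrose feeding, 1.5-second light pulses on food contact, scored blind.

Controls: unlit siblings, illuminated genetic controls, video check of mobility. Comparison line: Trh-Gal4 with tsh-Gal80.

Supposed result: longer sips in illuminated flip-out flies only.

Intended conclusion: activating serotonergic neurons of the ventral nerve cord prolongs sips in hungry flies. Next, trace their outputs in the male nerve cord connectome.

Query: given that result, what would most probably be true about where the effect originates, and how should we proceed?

Could light or retinal lengthen sips alone? The illuminated genetic controls and unlit siblings make that unlikely. Could the flies just be stalling on the food? The video should catch gross immobility. I accept that activation changes feeding.

But which cells are activated? Flp does more than report where tsh is expressed now. It removes Gal80 permanently, in any cell that ever expressed enough tsh-LexA and in all its descendants. Nothing confines that to the nerve cord. The gene is active in development and outside the central nervous system. So brain or gut-associated cells with Trh-Gal4 activity could carry CsChrimson, and red light would reach them.

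Does the comparison line settle this? Only partly. A brain neuron that expressed tsh briefly should also be active in the tsh-Gal80 flies, and they show nothing. That counts against a brain origin. But that line activates many serotonergic neurons together, and some could suppress feeding and mask a small subset that prolongs it. A peripheral cell that still expresses tsh would fit even more simply. It would be on in the flip-out and off in the comparison, just like a cord neuron.

Does that matter for tracing? Yes. Sipping is run by head circuits with feedback from the gut, so these are credible sources, and the cord connectome would miss their circuitry.

I am fairly confident that the effect comes from Trh-Gal4 cells with a history of tsh-LexA expression. The cord is plausible, but I see a substantial risk that the responsible cells lie elsewhere. I would hold the tracing. First, image CsChrimson in the exact flip-out genotype across brain, cord and gut with its ganglia. If labeled cell bodies appear outside the cord, restrict expression or illumination to separate the sites, and trace only if the longer sips follow the cord.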